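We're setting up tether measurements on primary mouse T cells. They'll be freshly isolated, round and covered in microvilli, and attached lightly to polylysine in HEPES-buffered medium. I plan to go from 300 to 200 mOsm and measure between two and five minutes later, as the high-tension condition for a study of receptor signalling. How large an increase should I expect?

What catches my eye is that the surface you mean to stretch is far from smooth. When a boundary has projections that it can flatten cheaply, it may meet a demand for area by rearranging itself, with scarcely any extra load. Neutrophil-like cells can reach almost twice their volume with no detectable change in tether force, probably for this reason.

In your cells the microvilli could be the source. Your dilution gives at most about 1.5 times the volume, which for a sphere is about 30% more area. If the microvilli yield that much easily, your high-tension group will have ordinary tension. You might then decide that signalling ignores tension, or mistake an osmotic response for a mechanical one.

I suspect you'll see little or no lasting increase, though results are mixed across labs and I can't say how accessible your cells' spare membrane is. Swelling alone won't show that tension has gone up, and neither will altered signalling. Before the main study, pull tethers from individual cells at 300 mOsm and again at 200, with a 300-to-300 exchange as the control. Measure volume on the same coating at the same times. If the confidence interval excludes a useful rise, test lower osmolarities, and choose one where force climbs and the cells remain intact.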